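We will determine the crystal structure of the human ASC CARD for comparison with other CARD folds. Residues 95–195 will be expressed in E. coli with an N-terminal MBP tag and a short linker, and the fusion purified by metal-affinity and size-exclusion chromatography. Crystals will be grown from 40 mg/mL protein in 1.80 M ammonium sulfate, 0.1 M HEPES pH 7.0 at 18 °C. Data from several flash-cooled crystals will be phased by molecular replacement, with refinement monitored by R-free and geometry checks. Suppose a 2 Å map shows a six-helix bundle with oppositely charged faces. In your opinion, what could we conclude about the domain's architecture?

If this structure proved misleading despite good R-free and geometry, the likeliest unseen step would be the choice of construct. Those checks show that a model fits the crystal, but cannot show that an MBP fusion in high salt matches the free domain. A short linker and lattice contacts could bend a terminal helix or shift loops. To change the architectural conclusion, however, they would have to repack the hydrophobic core. That is unlikely, since residues 95–195 contain the whole CARD plus some of its natural linker, and a compact six-helix bundle is the expected family fold.

Molecular replacement could also imprint a search model on the map. At 2 Å this is a small risk, particularly because MBP supplies most of the scattering and can provide phases independently of any CARD model. Incorrect helices would show up in difference density.

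Finally, MBP and 1.8 M ammonium sulfate may suppress the contacts through which ASC CARD forms filaments. This is quite likely, but it affects assembly far more than the fold. Charge segregation follows mainly from where acidic and basic residues sit on the bundle, so it would survive modest side-chain rearrangement.

The supported conclusion is that human ASC CARD adopts the six-helix death-domain fold with a polarised charge distribution, and can be compared with other CARDs for helix lengths, angles and surface patches. The opposing faces are consistent with electrostatically assisted CARD–CARD binding, although the crystal contacts alone would not identify the physiological interfaces.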